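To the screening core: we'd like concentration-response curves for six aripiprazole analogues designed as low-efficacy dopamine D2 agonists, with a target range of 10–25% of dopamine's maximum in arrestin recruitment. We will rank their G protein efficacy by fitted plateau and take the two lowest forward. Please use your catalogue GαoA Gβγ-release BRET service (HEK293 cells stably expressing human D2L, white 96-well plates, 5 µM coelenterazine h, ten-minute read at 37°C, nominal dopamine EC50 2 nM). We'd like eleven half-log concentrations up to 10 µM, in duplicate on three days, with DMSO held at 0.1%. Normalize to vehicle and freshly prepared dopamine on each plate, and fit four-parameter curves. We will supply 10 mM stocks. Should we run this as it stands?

The decision rests on differences between plateaus, so the assay must keep weak and moderate agonists apart. The concentration range should be adequate for analogues with anything like aripiprazole's nanomolar affinity. Slow binding could shift potency at ten minutes, but matters much less at saturating concentrations. Fresh dopamine limits oxidation, DMSO is low and matched, and the replication is reasonable.

The dopamine EC50 of 2 nM is harder to dismiss. Dopamine's affinity for D2 in intact cells, where GTP keeps the high-affinity coupled state short-lived, is typically in the hundreds of nanomolar to micromolar range. A half-maximal response at 2 nM therefore suggests that around one percent occupancy or less is enough, implying a large receptor reserve. That is consistent with stable overexpression and efficient coupling to GαoA.

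With such a reserve, a compound having only a fraction of dopamine's intrinsic efficacy can release most of the available Gβγ. The 10 to 25% arrestin target offers no protection, because recruitment is largely unamplified. The substantial risk is that the six plateaus crowd near dopamine's maximum, leaving noise to choose the lowest two. Results differ between labs on whether weak agonists plateau that high in GαoA BRET. Normalization and four-parameter fitting cannot restore differences lost at the ceiling, and EC50 cannot substitute because it mixes affinity with efficacy. Very weak analogues might still separate, but the selection should not depend on that.

The service should not be run as it stands. A large reserve is very likely, although the degree of compression for these compounds is unknown. Run the same design with fewer functional D2L receptors, preferably by titrating down receptor DNA in a transient transfection. Before committing the analogues, use dopamine and aripiprazole to choose an expression level at which dopamine retains a robust window and aripiprazole plateaus at roughly half its maximum or below, then rank the six under that condition.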